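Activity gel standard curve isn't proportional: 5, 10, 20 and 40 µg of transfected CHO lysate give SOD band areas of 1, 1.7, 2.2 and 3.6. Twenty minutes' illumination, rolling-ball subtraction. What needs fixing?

Probably nothing is wrong with the gel. SOD staining measures inhibition of colour formation, so it isn't proportional to load, and once a band is fully clear it can only get wider. Your areas rise about 1.5-fold per doubling, and all four sit within about 10% of a straight log-log line with a slope of 0.6. That is a usable curve, provided you interpolate from it rather than compare raw areas.

To tighten it up, I'd work in this order:

1. Reanalyse the existing image without the rolling ball, which takes more signal from broad bands when its radius is too small. Use identical boxes large enough for the widest band, and measure integrated clearing against adjacent background, so that depth counts as well as width.
2. Look at the lane profiles. Flat tops at the maximum pixel value mean the image is clipped and needs a shorter exposure. Flat tops below it mean the bands have cleared completely and you need less lysate.
3. If they have cleared completely, run 1.25, 2.5, 5, 10 and 20 µg in duplicate, in equal volumes of the same buffer. Add an untransfected lane to check that hamster SOD isn't contributing to your band.
4. Keep the twenty minutes if the background is an even purple. If it is pale or patchy, use fresh staining reagents, soak with rocking in the dark and develop on a uniform light box.

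Put the standards on every gel, because development varies between runs, and freeze single-use aliquots of that lysate as your reference. Run unknowns at two loads within the curve and report them as equivalent micrograms of reference per microgram loaded. If the two loads agree, the calibration is working.

At this slope, a 10% error in area becomes roughly 17% in activity. Twofold differences should be clear, but for differences of 20 to 30%, use a WST-1 or cytochrome c assay with untransfected lysate as the baseline.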